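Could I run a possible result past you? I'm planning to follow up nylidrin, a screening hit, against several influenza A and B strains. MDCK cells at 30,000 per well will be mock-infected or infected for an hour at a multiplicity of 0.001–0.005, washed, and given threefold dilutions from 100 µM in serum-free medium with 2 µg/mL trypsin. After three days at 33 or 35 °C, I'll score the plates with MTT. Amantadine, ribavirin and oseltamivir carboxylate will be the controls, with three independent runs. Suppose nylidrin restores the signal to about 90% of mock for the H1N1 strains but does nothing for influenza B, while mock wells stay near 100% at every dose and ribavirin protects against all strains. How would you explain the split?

MTT measures living cells, so could nylidrin just be boosting dye reduction or keeping dying cells going? A dye effect should lift the mock wells too, and they stay near 100%. General protection should also help the influenza B wells, and it doesn't. Ribavirin shows that those wells can be rescued. Also, starting from so little virus, killing the monolayer takes several rounds of replication, so 90% survival fits blocked spread.

I'd read the split as real, selective antiviral activity. Nylidrin most likely blocks a step that H1N1 depends on and influenza B handles differently. Hemagglutinin-mediated entry is a reasonable candidate, though this pattern alone doesn't identify the target.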